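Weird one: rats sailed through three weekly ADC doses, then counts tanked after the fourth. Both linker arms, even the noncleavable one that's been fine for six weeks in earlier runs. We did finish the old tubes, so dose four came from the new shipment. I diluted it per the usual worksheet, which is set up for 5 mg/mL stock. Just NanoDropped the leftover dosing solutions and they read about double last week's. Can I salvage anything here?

Probably quite a lot. My best bet is that the new stock is about 10 mg/mL, so dose four was a double dose, which would explain both arms crashing together.

1. Pause dosing and call the vet today about infection, bleeding, supportive care and humane endpoints. Counts may still be falling.
2. Check the new labels and certificates, then measure both stocks against formulation buffer using last week's settings. About 10 mg/mL confirms it. If they read 5, check the dilution volumes, and look for scatter at 320 nm, since aggregates can inflate A280.
3. Save the stocks and dosing solutions. If concentration doesn't explain it, or these are different lots, check SEC, DAR and free payload.
4. Calculate each rat's actual dose from measured concentration, volume and weight, and report the deviation.
5. Keep everything collected before dose four as a valid three-dose comparison. Analyze later data separately, since you can't untangle the overdose from cumulative toxicity.
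6. If the vet agrees, follow small-volume counts twice weekly for two to three weeks, and collect marrow at necropsy. Nadir and recovery may still distinguish the linkers.

If you need six weeks at the intended dose, that will take a new cohort. Before then, make measured stock concentration a required worksheet entry for every shipment.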